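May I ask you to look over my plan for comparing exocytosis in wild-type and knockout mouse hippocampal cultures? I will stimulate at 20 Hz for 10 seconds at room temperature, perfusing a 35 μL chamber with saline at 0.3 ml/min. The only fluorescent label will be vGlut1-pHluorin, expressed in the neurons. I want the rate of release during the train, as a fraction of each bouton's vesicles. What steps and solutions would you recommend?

Your ordinary saline perfusion is suitable. Those stimulation and flow settings would deserve an extra check if you were timing FM4-64 destaining, because released dye may clear too slowly to track fusion. There, the scavenger Captisol can speed the decay, although the evidence is qualitative and inconsistent across labs, so one tests FM4-64 and FM2-10 with and without it. Your signal comes from a protein that brightens when fusion exposes it to the neutral bath. Nothing has to wash away for that to register.

Use the standard pHluorin procedure.

1. Perfuse with saline at pH 7.4, including glutamate receptor blockers such as CNQX and AP5 to suppress recurrent activity. Keep temperature and calcium concentration identical for both genotypes.

2. Record a stable baseline, using illumination low enough to keep bleaching small. Give a short test train to locate responsive boutons, and allow the signal to recover.

3. Apply bafilomycin to block reacidification. Otherwise, retrieved vesicles go dark again during the train and the rise understates cumulative release. Keep exposure time consistent, and note any baseline drift.

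4. Deliver the 200 stimuli at 20 Hz, imaging fast enough to resolve the early rise.

5. Finish with saline in which 50 mM ammonium chloride replaces an equal amount of sodium chloride. This neutralizes the vesicles and reveals the total reporter pool.

6. Subtract background and baseline for each bouton, then divide its response by its ammonium chloride response above baseline. The initial slope gives the fraction of the pool released per second.

7. Interleave genotypes, average boutons within each coverslip, and repeat across independent cultures, accounting for culture in the statistics.

Go ahead without a scavenger or a two-dye comparison, and compare the genotypes using those normalized slopes.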